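Dear student,

Can something change while its measurement stands still? Consider enzymes that add neutral sugars and charged units alternately to a chain. The additions pull short chains opposite ways on an anion-exchange column, so products can emerge with the starting material, as though nothing had happened.

Or consider bacterial plasmids on a pulsed-field gel. Opening a circular one with nuclease can put it on top of a linear one of similar length, leaving the band count unchanged. Each readout lumps together things that move alike.

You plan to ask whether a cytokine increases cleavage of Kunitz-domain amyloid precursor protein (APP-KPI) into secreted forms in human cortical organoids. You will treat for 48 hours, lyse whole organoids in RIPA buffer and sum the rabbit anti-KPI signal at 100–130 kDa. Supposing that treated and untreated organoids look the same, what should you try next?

Your window, like that column peak, can contain both starting material and product. Cleavage trims only 5–10 kDa, so fragments retained in the tissue could replace full-length APP without altering the sum. You might wrongly dismiss the cytokine. In human cortex, anti-KPI can also pick up an unidentified 100 kDa band that sAPPα and sAPPβ antibodies miss. I only suspect it in organoids, but it would further dilute a change.

Before raising the dose, run spare lysate on a 7.5% gel with anti-KPI and mouse cleavage-specific anti-sAPPα in separate channels. Quantify only the KPI band coinciding with the upper sAPPα band, and treat it as pooled APP-KPI. Then test secretion by measuring the upper bands with cleavage-specific anti-sAPPα and anti-sAPPβ, in both lysate and medium.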